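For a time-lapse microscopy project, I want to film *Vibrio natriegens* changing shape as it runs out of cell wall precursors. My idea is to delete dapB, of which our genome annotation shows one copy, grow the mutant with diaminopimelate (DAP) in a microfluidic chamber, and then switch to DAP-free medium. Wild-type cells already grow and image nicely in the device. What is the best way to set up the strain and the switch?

Make gene expression your switch. Losing dapB stops DAP synthesis, and this bacterium apparently cannot live on supplied DAP, possibly for lack of import, so you would probably have no mutant to film.

First add a tightly regulated dapB copy that your editing construct cannot target. Keep it induced while deleting the native gene, confirm by sequencing, and withdraw inducer during imaging.

I am extrapolating from limited evidence on earlier pathway steps. To check, shut expression off across several DAP concentrations, with lysine, threonine and methionine present, and see whether growth continues.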